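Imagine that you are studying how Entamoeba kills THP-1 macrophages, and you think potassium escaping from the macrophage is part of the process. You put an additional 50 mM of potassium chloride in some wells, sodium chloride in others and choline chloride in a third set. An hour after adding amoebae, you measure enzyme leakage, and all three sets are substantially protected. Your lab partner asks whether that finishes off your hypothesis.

Notice the dose. Fifty millimolar is enough for even sodium and choline to interfere with these killers, so ask how little of each salt will do. Start near 1.5 millimolar and keep doubling to fifty. Include potassium sulfate, halving its molarity to match potassium. Fit background-corrected killing, find each half-inhibitory concentration, and divide the controls' values by potassium chloride's. Ratios dependably above one, with both potassium salts agreeing, indicate selectivity, though they cannot tell you which organism responded. Keep both controls, because their ranking can change with cell type.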